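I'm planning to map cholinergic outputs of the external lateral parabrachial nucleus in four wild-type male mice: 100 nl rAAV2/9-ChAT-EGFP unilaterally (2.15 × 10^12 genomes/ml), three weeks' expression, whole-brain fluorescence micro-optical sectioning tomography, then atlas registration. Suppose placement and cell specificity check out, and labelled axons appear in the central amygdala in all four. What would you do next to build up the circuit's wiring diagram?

I'd confirm the amygdala projection from the other end, test whether it makes working synapses, and then map the inputs to those neurons. With placement and specificity established, four out of four is a good basis for going ahead.

First I'd get the most from the brains you have, by measuring axon density in the capsular, lateral and medial divisions and ranking it against the other targets. Could these just be passing fibres? Your imaging should largely settle that, since terminal fields branch and carry varicosities, and the central amygdala is a well-established destination for this nucleus.

Then I'd put a retrograde tracer, such as Fluoro-Gold, into the central amygdala and stain the parabrachial nucleus for ChAT. That tells you what fraction of the cholinergic cells project there and where they sit.

For function, I'd express channelrhodopsin in those cells and record from amygdala slices. Responses that disappear in tetrodotoxin and return with 4-aminopyridine would support a direct connection. I'd try both glutamate and acetylcholine receptor blockers, because these neurons may well release both. Staining the recorded cells for PKCδ or somatostatin would identify their partners.

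Finally, I'd use standard monosynaptic retrograde tracing from the amygdala-projecting cholinergic cells and register their inputs to the same atlas. That gives you a three-stage diagram running from upstream regions, through these parabrachial neurons, to defined amygdala cells.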